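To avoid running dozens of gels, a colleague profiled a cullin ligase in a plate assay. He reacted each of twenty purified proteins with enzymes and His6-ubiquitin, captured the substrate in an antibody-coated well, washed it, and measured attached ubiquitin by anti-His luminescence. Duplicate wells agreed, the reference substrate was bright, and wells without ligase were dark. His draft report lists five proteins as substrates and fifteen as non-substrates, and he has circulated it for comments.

Retest the fifteen negatives with untagged ubiquitin before calling them non-substrates. The His6 tag that supplies the signal also takes part in the reaction, where it can greatly impair modification of one protein and spare another. A bright reference well cannot exclude this, whichever instrument reads it.

Anti-His detection cannot see untagged ubiquitin, so use substrate immunoblots for both arms of the check. Give each candidate and the reference equal concentrations of either ubiquitin, with the same E2 and other conditions, and include controls lacking ligase. Follow the unsaturated, unmodified band over time and calculate conversion as one minus the fraction remaining.

A candidate that recovers while the reference stays unchanged was penalised by the screen. If both rise similarly, suspect the tag generally or the stock. If neither rises, investigate the E2, folding, binding and priming modifications.

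The five ligase-dependent hits stand, although ranking them requires initial rates with untagged ubiquitin. Evidence for this bias is too limited to predict how many negatives will change. Switching the plates to Flag-ubiquitin would also require validation for every protein.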